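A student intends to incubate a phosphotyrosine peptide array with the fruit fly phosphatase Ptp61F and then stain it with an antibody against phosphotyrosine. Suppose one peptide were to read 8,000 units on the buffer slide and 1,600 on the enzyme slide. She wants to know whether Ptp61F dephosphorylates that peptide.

1. What would these readings show?

The loss is 1 − (1,600 / 8,000), or 80%. This shows reduced antibody binding and makes the peptide a candidate.

2. Why add a catalytic mutant and duplicate every slide?

Spots can dim without catalysis. Duplicates expose staining differences, and limited evidence from another phosphatase suggests that inactive protein may give hits too.

3. What would settle her question?

She should follow the soluble peptide's reaction by HPLC, beside a known substrate and a random non-hit. If product forms, she should call it a substrate. Otherwise, she should withhold that name.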